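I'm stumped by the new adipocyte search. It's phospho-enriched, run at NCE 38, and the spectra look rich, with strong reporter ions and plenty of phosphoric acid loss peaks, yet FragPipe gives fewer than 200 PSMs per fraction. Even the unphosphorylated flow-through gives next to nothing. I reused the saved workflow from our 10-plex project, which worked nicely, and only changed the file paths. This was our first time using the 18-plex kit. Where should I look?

Your saved workflow is almost certainly searching for the wrong tag mass. The 18-plex kit uses TMTpro, which adds 304.2071 Da, whereas the 10-plex tag adds 229.1629 Da. Every labelled peptide is therefore about 75 Da off per tag, which explains why the flow-through fails too.

In the MSFragger tab, replace 229.1629 with 304.2071 on lysine and the peptide N-terminus, checking both the fixed and variable lists, including any serine overlabelling entry. In the isobaric quantification tab, select TMT-18, redo the channel annotations and update any reference channel or label mass setting. Keep variable phospho on STY at 79.9663 for now. Test one flow-through file first, where you should see thousands of PSMs. You should not need to reacquire anything.

If counts stay low, make TMTpro variable on lysine and the N-terminus to check labelling, which should exceed about 95%. Then confirm that the inherited FASTA matches your adipocytes' species and that the enzyme and cysteine alkylation are right. Failing that, an open search on one file should expose any remaining mass offset.

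Once the search works, try replacing variable phospho with labile mass offsets on one enriched fraction, since most phosphate leaves the fragments at NCE 38. Keep the change if it adds confidently localised sites.

For future runs, try NCE 32 to 35, because TMTpro fragments more readily than the older tag and 38 may cost you some identifications. Also enter your new lot's isotope impurity values if you apply that correction.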